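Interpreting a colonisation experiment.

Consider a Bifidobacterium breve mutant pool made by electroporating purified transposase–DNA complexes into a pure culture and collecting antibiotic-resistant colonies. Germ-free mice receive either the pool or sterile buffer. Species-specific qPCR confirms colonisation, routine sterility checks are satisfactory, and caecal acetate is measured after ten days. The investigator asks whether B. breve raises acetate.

When a library is made by conjugation, the live E. coli donor can survive selection and enter the animals unnoticed by recipient-specific qPCR, so both inoculum and animals need testing for it. This pool was made by electroporation, and there was no donor to carry over. The ordinary comparison therefore applies. Calculate the difference in acetate per gram between the groups, with a confidence interval that accounts for shared cages. An increase can be attributed to colonisation with the B. breve pool.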